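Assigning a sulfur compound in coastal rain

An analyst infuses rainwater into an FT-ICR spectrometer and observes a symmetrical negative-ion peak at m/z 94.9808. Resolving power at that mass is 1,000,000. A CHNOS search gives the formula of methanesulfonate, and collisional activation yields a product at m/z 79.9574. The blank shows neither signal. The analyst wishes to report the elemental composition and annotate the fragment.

The routine assignment is sound. Concealed P, Cl or F ions become a concern at several hundred daltons, where many compositions are possible and peaks are around 1 mDa wide. Losses containing those elements must then be sought before filtering. Here the width, m/R, is only 0.095 mDa, and the few plausible alternatives for so light an ion would appear as separate peaks. The analyst can therefore report the formula and use normal subformula annotation, which attributes the difference of about 15.023 Da to loss of a methyl radical.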